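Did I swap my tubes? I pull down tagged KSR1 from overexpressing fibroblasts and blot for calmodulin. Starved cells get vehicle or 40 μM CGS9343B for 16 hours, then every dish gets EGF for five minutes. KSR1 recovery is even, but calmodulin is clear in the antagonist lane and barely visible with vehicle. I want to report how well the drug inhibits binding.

Relabeling those lanes would probably reverse a correct result. EGF releases calmodulin from KSR1 within about a minute. CGS9343B prevents that release without altering resting binding, so treated cells end up with more complex. The difference can last through hours on beads.

Your two lanes cannot separate blocked release from higher starting binding. First sample drug-free cells at 0, 1, 5 and 10 minutes of EGF. At a time when release is complete, compare vehicle and drug, each with and without EGF, in three independent experiments. Lyse and wash in 1 mM calcium, because chelation abolishes binding.

Divide calmodulin by precipitated KSR1, set resting vehicle to 1, and subtract resting from stimulated for each treatment. About −1 means full release, and about 0 means release was blocked.

Check viability, protein levels, resting MEK and ERK binding, and EGF receptor activation, since an upstream block would look the same. Evidence for this behavior is narrow, so try an unrelated antagonist and endogenous KSR1 before generalizing.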